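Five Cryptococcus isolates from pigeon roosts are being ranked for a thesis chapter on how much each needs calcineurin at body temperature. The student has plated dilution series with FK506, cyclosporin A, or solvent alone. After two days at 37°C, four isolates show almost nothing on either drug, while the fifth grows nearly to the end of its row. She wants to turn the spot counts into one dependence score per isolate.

Start with what produces a spot. Let G(a) be growth at calcineurin activity a, where normal activity is 1. Dependence is D = G(1)/G(0). A drug leaves some unknown activity r, so its effect is E = G(1)/G(r). Therefore:

D = E × G(r)/G(0).

If growth rises with activity and off-target toxicity is small, D is at least E. In sensitive isolates the two may be close. However, r depends on each isolate's uptake, efflux, and supply of FKBP12 or cyclophilin A. Both drugs can leave substantial activity in the fifth isolate despite their different partners, so expect its D to exceed both drug scores.

To reach G(0), obtain two independent catalytic subunit deletions in every background, preferably with native-locus complementation. Plate fivefold series of mutants and parents on solvent, 1 µg/mL FK506, and 100 µg/mL cyclosporin A, and grow them for 48 hours at 24°C and 37°C.

On solvent, a mutant that trails its parent by n spots at 37°C and m spots at 24°C has a temperature-specific score of roughly 5^(n − m). If it also trails its treated parent, r was probably above zero. If a drug worsens the mutant, suspect another target, especially with FK506. Rank the isolates by their mutants, since real differences can accompany incomplete inhibition. Then give the 37°C plates 48 hours at 24°C, where arrested cells will resume growth and dead cells will not.

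Finally, G also depends on culture conditions. A mutant that leads on agar may lose that lead in broth, so even the deletion score can be too low. Check the ranking with shaken triplicates at both temperatures for up to 96 hours.

The ratio G(r)/G(0) has no established general value, and experimental support is limited and qualitative. She must measure it in her own isolate, and doing so will not reveal why inhibition fell short.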